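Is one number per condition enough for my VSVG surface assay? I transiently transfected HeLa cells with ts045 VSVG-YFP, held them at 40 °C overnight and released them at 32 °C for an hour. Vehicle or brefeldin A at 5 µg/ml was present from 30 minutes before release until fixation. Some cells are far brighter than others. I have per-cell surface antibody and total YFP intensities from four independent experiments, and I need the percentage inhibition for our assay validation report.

Yes, pool the cells within each condition and experiment, and report one overall inhibition.

A single number misleads when a treatment removes only part of the ER's export capacity. After SEC23A knockdown, for instance, modest expressers transport almost normally, probably because SEC23B can carry their load. The defect appears mainly in bright cells, so each expression class needs its own result. You, however, used brefeldin A at 5 µg/ml throughout release. That dose essentially shuts down ER-to-Golgi traffic in HeLa cells however little cargo they carry, so there is no spared majority to dilute the effect.

1. Check that neither channel saturates the detector and that acquisition settings match between conditions.
2. Keep all healthy, YFP-positive cells. Include the bright ones and those with no surface staining, since an unstained surface is what a blocked cell should have.
3. Subtract background from both channels. Untransfected cells in the same stained well provide a suitable estimate.
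4. Divide each cell's corrected surface signal by its corrected total YFP.
5. For each experiment, calculate R = median treated ratio / median vehicle ratio. The percentage inhibition is 100 × (1 − R).
6. Report the four inhibition values with their mean and confidence interval. Your sample size is four, regardless of how many cells you imaged.
7. If you need a test, compare log R with zero across experiments. Should background subtraction leave any R at or below zero, use a paired comparison of the untransformed medians instead.

For reassurance, plot each cell's ratio against total YFP. The treated cells should lie near zero across the whole range.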